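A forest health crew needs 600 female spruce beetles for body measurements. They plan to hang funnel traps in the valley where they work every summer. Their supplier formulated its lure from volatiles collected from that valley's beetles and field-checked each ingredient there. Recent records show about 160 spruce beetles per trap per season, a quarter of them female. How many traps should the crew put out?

A trap's catch is the number of beetles passing it multiplied by the chance that each responds and is retained. Response depends on how well the bait matches the local pheromone, so a recipe based on other populations can depress every count. In New Brunswick, for example, expect the locally matched blend of MCOL, seudenol and spruce terpenes, without frontalin, to catch several times as many spruce beetles as the standard Atlantic lure. Such a mismatch calls for building blends from local emissions and testing omission of the classic component.

This crew's lure, however, was built from the valley's own beetles and checked there. That work is already done, so they should buy the usual lure and calculate from their records.

If each trap catches c beetles and a fraction f are female, n traps yield n × c × f females. For a target T, it follows that

n = T / (c × f) = 600 / (160 × 0.25) = 15.

They should hang 15 traps, add a few to cover losses or a weak flight, and confirm species and sex before measuring.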